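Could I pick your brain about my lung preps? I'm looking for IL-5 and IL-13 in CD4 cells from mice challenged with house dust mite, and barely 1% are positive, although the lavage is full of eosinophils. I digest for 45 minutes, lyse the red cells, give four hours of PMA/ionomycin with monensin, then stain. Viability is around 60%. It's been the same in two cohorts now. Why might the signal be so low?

My best bet is that the prep is damaging your effector cells. The eosinophils suggest the model worked, but 60% viability is low, and stressed cells respond poorly to PMA/ionomycin. Try a 30-minute digest with about 1 mg/mL collagenase D plus DNase I, dissociate gently, and limit lysis to one minute. If viability stays below about 80%, clean up on a 40/70% Percoll gradient.

Next I'd suspect the secretion block, since monensin can retain cytokines incompletely. Try 5 µg/mL brefeldin A with 50 ng/mL PMA and 500 ng/mL ionomycin for four to five hours.

Gating and staining could also contribute. PMA lowers surface CD4, so gate generously or stain it after permeabilization. Look within live CD44-high cells, since naive cells dilute the percentage, and put the cytokines on PE and APC. Timing matters too, as eosinophilia outlasts the T cell peak, so harvest one to three days after the last challenge.

To separate these, split lungs between the current and gentler preps, test each with both blockers, and check viability before and after stimulation. Stimulate lavage cells alongside, because a good signal in those undigested cells points toward the prep. Include IFN-γ too: if that also fails, suspect your stimulation or permeabilization reagents.

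If staining stays weak, count GATA3-positive, ST2-positive, Foxp3-negative CD4 cells, and measure both cytokines by ELISA after restimulating mediastinal node cells with mite extract for three days.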